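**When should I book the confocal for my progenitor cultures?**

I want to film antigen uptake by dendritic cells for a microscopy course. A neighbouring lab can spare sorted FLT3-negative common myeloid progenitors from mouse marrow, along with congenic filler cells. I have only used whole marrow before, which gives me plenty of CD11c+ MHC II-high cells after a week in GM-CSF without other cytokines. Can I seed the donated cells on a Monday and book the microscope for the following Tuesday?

**Best answer:** Book it for the third week instead. Your usual one-week harvest mainly catches the progeny of monocyte-dendritic cell progenitors, which peak by about day 7. FLT3-negative common myeloid progenitors are slow, like granulocyte-monocyte progenitors (GMPs), whose dendritic cells peak after week two. Moving from Tuesday to Thursday would not bridge that gap.

Put 500–1,000 progenitors and 50,000 filler cells in each well of a 24-well plate, and plan for 21 days. Swap half the medium for fresh GM-CSF medium every three to four days. Pencil in days 16–21, lift the loose cells by gentle pipetting, and sort live CD11c+ MHC II-high cells carrying the donor marker. Without that marker, you could end up filming filler-derived cells. Late GMP-derived dendritic cells are mostly CD32b-positive, so that stain is worth trying on yours, although it cannot prove origin.

These timings come from just one lab, so rehearse before the course. On days 7, 14, 17 and 21, multiply a well's live count by its donor fraction and the dendritic cell fraction among donor cells. Schedule filming around the biggest number.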